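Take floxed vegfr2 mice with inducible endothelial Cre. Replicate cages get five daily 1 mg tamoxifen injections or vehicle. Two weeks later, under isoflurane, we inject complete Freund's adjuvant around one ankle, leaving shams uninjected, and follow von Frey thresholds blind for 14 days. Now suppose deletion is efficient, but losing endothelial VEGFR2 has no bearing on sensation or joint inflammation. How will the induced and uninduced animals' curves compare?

With the deletion having no effect, the remaining systematic difference between our groups is tamoxifen itself. Oestrogen signalling can influence pain and inflammation, so we should ask whether the drug could separate the curves. It would have to remain active during testing or leave a lasting change in sensitivity. However, tamoxifen and its active metabolites have half-lives of roughly hours to a day in mice. Even allowing for slow release from oil, little will remain after two weeks, and any lingering effect of this short, modest course should be small beside the response to adjuvant. Both groups also share the handling, vehicle and anaesthesia.

We therefore expect similar baseline thresholds. In both adjuvant groups, thresholds on the injected side should fall within the first day or two and stay low for much or all of the 14 days, while both sham groups remain near baseline. The induced and uninduced curves will overlap within ordinary animal and cage variation, with the same onset, depth and duration of hypersensitivity.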